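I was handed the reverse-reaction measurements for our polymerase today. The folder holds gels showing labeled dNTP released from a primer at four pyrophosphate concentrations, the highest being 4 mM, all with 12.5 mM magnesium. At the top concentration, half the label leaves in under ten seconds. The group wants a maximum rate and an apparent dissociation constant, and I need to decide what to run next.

I should go up to 12 mM pyrophosphate, keeping it with the enzyme–DNA and adding magnesium only at time zero. Stopping at the solubility limit, around 5 mM, would waste the roughly 30 seconds before solid forms. I'll time the clouding myself and make sure several half-lives come first.

I'm tempted to multiply predicted rates by catalytic metal occupancy. However, if chemistry far outruns nucleotide release, slowing it moderately hardly matters. I'll fit a plain hyperbola. That expectation rests on one enzyme, so any downturn gets retested with more magnesium.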